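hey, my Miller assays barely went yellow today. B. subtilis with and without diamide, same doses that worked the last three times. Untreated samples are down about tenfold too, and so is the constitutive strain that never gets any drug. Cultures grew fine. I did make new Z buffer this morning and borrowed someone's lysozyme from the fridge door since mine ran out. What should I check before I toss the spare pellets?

Keep the pellets frozen, because they're probably fine. With the constitutive strain down too, this is almost certainly the assay, and my first suspect is the borrowed lysozyme, followed by the new Z buffer.

Check the buffer's pH first, since it takes a minute and should be 7.0. The recipe is 60 mM Na2HPO4, 40 mM NaH2PO4, 10 mM KCl and 1 mM MgSO4, with 50 mM beta-mercaptoethanol added fresh. Look for a missed ingredient or a mix-up between phosphate salts or hydrates.

Then split one constitutive pellet four ways, testing borrowed against freshly dissolved lysozyme, each in today's buffer and a trusted batch. Use about 0.2 mg/mL for 10 to 15 minutes at 37 C, followed by 0.1% Triton X-100. Whichever replacement restores the yellow identifies the culprit. You may see it sooner, since a suspension that stays cloudy hasn't lysed. If you can't get good lysozyme today, permeabilize with toluene instead.

If all four stay pale, make fresh ONPG at 4 mg/mL, and try a pellet or lysate from a good run if you have one.

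Once the control is back to normal, assay the spares and discard today's numbers, as uneven lysis can distort even the ratios. Freeze your next lysozyme stock in single-use aliquots.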